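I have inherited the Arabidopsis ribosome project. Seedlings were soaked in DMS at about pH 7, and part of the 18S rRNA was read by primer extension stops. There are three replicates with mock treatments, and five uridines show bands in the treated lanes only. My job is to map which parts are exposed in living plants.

These bands arise when DMS methylates a base and reverse transcriptase stalls. Ordinary U reacts poorly at this pH, but cells convert some uridines to pseudouridine, which may react better and still reads as U.

Masking my five sites would lose that clue, so I'll plot them separately as possible pseudouridines, with local environment as the alternative. Reports are inconsistent, and plants may differ. Before invoking structure, I'll react unprobed seedling RNA with the carbodiimide CMCT, clear ordinary G and U adducts with alkali, and look for stops missing from a no-CMCT lane.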